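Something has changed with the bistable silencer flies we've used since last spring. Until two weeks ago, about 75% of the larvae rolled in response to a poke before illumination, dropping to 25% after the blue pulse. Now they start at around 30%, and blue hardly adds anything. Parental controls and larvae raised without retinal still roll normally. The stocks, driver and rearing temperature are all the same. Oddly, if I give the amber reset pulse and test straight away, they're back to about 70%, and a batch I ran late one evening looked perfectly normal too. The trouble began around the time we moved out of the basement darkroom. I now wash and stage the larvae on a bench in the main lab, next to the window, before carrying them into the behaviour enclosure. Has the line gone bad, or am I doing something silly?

Your line is almost certainly fine, and daylight from the window is switching the silencer on while you stage the larvae. Bistable opsins stay open long after the light has gone, so even modest exposure accumulates. The larvae arrive already silenced, leaving little for blue to do. The amber rescue, the normal evening batch and the normal no-retinal larvae all fit.

Wash and stage them under dim red light, either back in the darkroom or behind a blackout curtain. Keep vials in foil, carry plates in a lightproof box, and watch for white microscope lamps and screens. Then give every animal, including controls, your usual amber pulse and a fixed dark rest of a few minutes before the baseline poke. Don't rely on amber alone, since prolonged silencing can have after-effects.

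To confirm, split one batch at midday into red-light staging, window staging, and window staging followed by amber, with about 30 larvae each. I'd expect roughly 75%, 30% and 70% rolling. If the first group is also low, check for light reaching the incubator or enclosure, including a blue LED that glows when nominally off.

Set aside the past two weeks' bench-staged data, as those baselines weren't truly unsilenced, and repeat those runs with fresh larvae.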